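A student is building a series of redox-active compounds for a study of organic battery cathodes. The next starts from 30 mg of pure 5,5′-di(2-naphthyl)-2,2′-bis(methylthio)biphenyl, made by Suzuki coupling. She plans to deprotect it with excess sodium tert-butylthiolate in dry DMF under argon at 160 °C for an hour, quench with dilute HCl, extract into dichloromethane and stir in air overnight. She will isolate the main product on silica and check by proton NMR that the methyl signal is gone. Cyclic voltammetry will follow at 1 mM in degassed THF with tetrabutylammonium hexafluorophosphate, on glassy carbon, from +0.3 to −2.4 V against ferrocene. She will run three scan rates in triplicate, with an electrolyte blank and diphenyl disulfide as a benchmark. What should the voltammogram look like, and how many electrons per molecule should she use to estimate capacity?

The intended product is the bridged disulfide, a dibenzo[1,2]dithiin. It should show one broad, overall two-electron reduction as the S–S bond opens, perhaps between −1.7 and −2.3 V, with reoxidation far to the positive side. That gap would reflect bond cleavage and slow electron transfer, and need not mean decomposition. Diphenyl disulfide is only a rough guide, since it diffuses faster and its thiolates separate, whereas these remain tethered. The naphthyl groups should reduce beyond the window and add no capacity.

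Incomplete deprotection would leave a methyl signal, so it is already covered. Oligomers are disfavoured by easy closure of a six-membered ring, and they and any unoxidized thiol should mostly be removed on silica.

The benchmark, however, has a known S–S bond, while hers is inferred only from missing methyl groups. After the first demethylation, a thiolate sits close to the carbon bearing the other methylthio group. At 160 °C in DMF it could displace methanethiolate and close a five-membered ring, giving the dibenzothiophene. How strongly this competes is uncertain, but it could supply the main product. That compound would survive silica and give a symmetric, methyl-free spectrum with the same number of aromatic protons. It would probably show little before the negative limit, and beside a well-behaved benchmark could be mistaken for a disulfide that is unusually hard to reduce.

She should therefore take a mass spectrum of the isolated product before voltammetry, using EI or APCI to distinguish C₃₂H₂₀S₂ at 468 from C₃₂H₂₀S at 436. The disulfide can lose sulfur in the source, so the warning is 436 with no parent near 468. If both sulfurs are present, she should proceed and use two electrons per molecule, about 114 mAh per gram. If only one remains, that capacity does not apply and the deprotection needs replacing.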